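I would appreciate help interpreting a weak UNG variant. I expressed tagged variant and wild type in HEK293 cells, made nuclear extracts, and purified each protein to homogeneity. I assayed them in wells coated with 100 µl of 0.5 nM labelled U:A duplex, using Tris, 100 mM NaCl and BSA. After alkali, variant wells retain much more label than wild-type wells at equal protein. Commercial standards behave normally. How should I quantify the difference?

You can read this as lower activity in the variant preparation and quantify it in your present buffer. Weak cleavage is misleading when crude extract goes into the wells, because its other DNA-binding proteins can cover the scarce substrate. That situation calls for competitor DNA. Your purification removed those proteins, so you do not need it.

1. Run serial dilutions of both preparations beside the commercial standards, with identical incubation times. Include wells without enzyme and wells with lesion-free duplex.
2. Describe the standard curve with y = A·exp(−Bx) + C, where y is remaining label and x is activity.
3. Calculate x = −ln[(y − C)/A]/B for each dilution, discarding points close to the plateau. If the variant barely differs from the blank, simply use more of it.
4. Plot activity against protein mass and take the slope over the proportional range. Report the variant's slope divided by the wild type's.

Repeat with independent purifications before attributing the difference to the mutation, since a single batch can lose activity during handling.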